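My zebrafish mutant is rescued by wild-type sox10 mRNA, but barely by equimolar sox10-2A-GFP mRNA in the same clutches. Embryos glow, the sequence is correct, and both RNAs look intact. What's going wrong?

The likeliest culprit is the 2A tail. Skipping leaves roughly 20 residues on Sox10's C terminus, right beside its transactivation domain, so you can get good GFP with poorly active Sox10. Incomplete skipping, which produces a Sox10-GFP fusion, comes next, followed by lower protein output from the longer RNA.

To separate them, inject these alongside wild-type RNA and count melanophores in genotyped mutants at 48 hours:

- Test sox10 carrying only the residual 2A tail, followed by a stop codon. Poor rescue implicates the tail, and switching to another 2A peptide is unlikely to help.
- Try two and four times your current sox10-2A-GFP dose, watching for toxicity. Recovery suggests low output or partial activity, so check that the UTRs, capping and polyadenylation match the wild-type RNA.

A GFP western on injected embryos will also reveal failed skipping, as a band near 80 kDa rather than 27 kDa. If that dominates, use P2A with a flexible linker in front.

The quickest practical fix is to co-inject untagged sox10 with 50 to 100 pg of separate GFP mRNA. If you need one transcript, build GFP-P2A-sox10 with the native stop codon. That leaves just one extra N-terminal proline, though you should confirm it rescues before relying on it.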